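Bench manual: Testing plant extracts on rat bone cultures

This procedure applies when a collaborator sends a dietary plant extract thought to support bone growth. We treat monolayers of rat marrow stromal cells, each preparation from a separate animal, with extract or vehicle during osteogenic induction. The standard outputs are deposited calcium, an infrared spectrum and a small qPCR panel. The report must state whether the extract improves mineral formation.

1. Use sodium phosphate as the supplement, initially at 3 mM from a sterile 0.3 M, pH 7.4 stock. Exclude β-glycerophosphate, whose breakdown changes with the preparation, its maturity and each feed. An extract affecting alkaline phosphatase would also change the delivered dose.
2. Pilot several concentrations and track phosphate between feeds. The starting value derives from human cultures and findings vary among labs, so it needs confirming in rat cells.
3. Add induced, phosphate-unsupplemented wells to the qPCR panel, because phosphate alone moves osteoblast transcripts.
4. Keep washes and fixative in Tris-buffered saline, since PBS would inflate the phosphate reading.
5. Dissolve the deposit by scraping into 1 M HCl and incubating for 48 hours at 37 °C, then clear by centrifugation.
6. Quantify calcium (o-cresolphthalein complexone) and phosphate (malachite green), listing each with the molar Ca:P. A value markedly short of 1.63 signals likely precipitation that infrared may not reveal, so extra deposit alone is no improvement.
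7. Obtain X-ray diffraction before naming the mineral, as the ratio also counts protein-bound ions.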